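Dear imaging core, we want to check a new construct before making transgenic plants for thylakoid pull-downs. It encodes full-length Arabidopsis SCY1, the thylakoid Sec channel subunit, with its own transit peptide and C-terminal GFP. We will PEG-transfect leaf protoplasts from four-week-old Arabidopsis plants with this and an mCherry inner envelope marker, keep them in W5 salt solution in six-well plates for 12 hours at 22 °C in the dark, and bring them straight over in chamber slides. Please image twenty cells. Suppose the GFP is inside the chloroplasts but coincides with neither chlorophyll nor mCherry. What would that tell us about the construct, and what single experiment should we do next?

GFP inside the chloroplast would mean that the transit peptide works, so I am looking for something that acts after import. The tag could obstruct insertion, or be clipped off and left in the stroma. However, SCY1's C terminus should face the stroma, so GFP need not cross the thylakoid membrane, which makes obstruction less compelling. Clipping remains possible, and images cannot exclude it.

The mCherry marker might distort the envelope when overexpressed, but that would hardly keep SCY1 out of thylakoids. PEG is washed away, and import would show that the cells survived it. Chlorophyll fluorescence comes mostly from grana, whereas Sec channels occupy unstacked membranes, so I would allow some offset, though I would still expect substantial overlap at confocal resolution. Twenty cells are enough to recognise a consistent pattern.

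The darkness is there to keep the protoplasts comfortable, but it also stops photosynthesis, and W5 offers little or no fuel. Essentially all the fusion protein will therefore be made while the thylakoid proton gradient is low and stromal energy is limited. Import can run on modest amounts of ATP, whereas thylakoid integration generally needs nucleotide triphosphates and is often helped by that gradient. A strongly expressed, hydrophobic protein could enter the chloroplast and then stall or aggregate in the stroma. Coming straight to the microscope leaves it no time to recover.

That matters because the transgenic plants will grow in light. Moving the tag or fractionating these same dark cells could make me condemn a construct that would work in leaves, so illumination is the variable to test.

The result would show import, but would not establish that the construct is faulty. Darkness is a plausible, unproven cause. Next, split one transfection between 12 hours of gentle light and 12 hours of darkness, both at 22 °C, and image them identically. Thylakoid localisation in the light would support making the plants, while failure in both would shift suspicion to the fusion or its overexpression.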